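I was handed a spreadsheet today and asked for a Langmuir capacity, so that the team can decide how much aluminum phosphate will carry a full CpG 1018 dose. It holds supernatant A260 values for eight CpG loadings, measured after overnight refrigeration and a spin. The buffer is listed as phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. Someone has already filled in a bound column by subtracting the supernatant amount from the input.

A quick fit could assign the adjuvant a capacity that really reflects the detergent, and we would then choose an aluminum dose to carry CpG it hardly holds. Aluminum phosphate and CpG are both negative. Meanwhile, 0.05% LDAO can take free CpG out of neutral saline, probably as a precipitate, with nothing to see. Normalizing to an aluminum-free tube in this buffer won't rescue the column, since that tube can lose CpG too.

The evidence is limited and differs between labs, so I need my own check. Across our loadings, I'll prepare replicate aluminum-free tubes with and without LDAO, copy the overnight hold and spin, and read against matched blanks. Concentration in mg/mL is A260/(25.6 × path length in cm), multiplied by any dilution. Recovery is the concentration with LDAO divided by that without.

If recovery falls short, I'll repeat the series with less detergent or none. I'll calculate 1 − (sample/control) and fit a capacity only where recovery is complete within replicate error. The dose recommendation has to wait until then.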